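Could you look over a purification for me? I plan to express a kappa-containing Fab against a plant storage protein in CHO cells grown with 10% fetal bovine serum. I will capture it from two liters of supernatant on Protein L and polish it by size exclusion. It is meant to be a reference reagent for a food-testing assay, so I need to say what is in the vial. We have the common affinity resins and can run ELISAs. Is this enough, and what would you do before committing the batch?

Test a small portion of your Protein L eluate on Protein G, measuring both bovine IgG and Fab before and after. That comparison decides whether your process needs another column.

The reason comes from one tandem scFv purified from bovine plasma. Although Protein L is listed as not binding bovine immunoglobulin, that product comes off it with bovine IgG, albumin–product complexes and bovine kappa chain. Protein G removes most of the IgG while the product flows through. Size exclusion then reduces albumin, but a kappa species of about 50 kDa on nonreducing gels stays with the monomer. A single peak can therefore hide bovine protein.

Here is how to run your test.

1. Capture the Fab on Protein L, elute with acid and neutralize.
2. Exchange into phosphate-buffered saline at pH 7.2.
3. Save an untreated sample, pass a small portion over Protein G, and collect the flow-through.
4. Measure bovine IgG and Fab separately in both samples. Total protein cannot tell you which one was removed.
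5. Match the samples for dilution, or multiply each concentration by its corresponding volume, so that added buffer does not look like removal.
6. If IgG falls and the Fab comes through, treat the batch the same way and take the flow-through to size exclusion.

Is this sure to work? No. You can rely on that partial cleanup for the tandem scFv in plasma, but the same behavior isn't established for other fragments or for serum-supplemented cultures. There is also a particular risk for you, because some Fabs bind Protein G despite having no Fc. The column could take your reagent along with the IgG. For your material it is worth a try at small scale, so hold back the main pool and adopt the step only if both measurements come out in its favor.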